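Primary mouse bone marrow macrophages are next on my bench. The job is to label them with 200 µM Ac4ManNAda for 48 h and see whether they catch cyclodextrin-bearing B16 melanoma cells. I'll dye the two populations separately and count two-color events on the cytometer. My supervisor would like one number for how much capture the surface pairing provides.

The standard move is to subtract capture by unlabeled macrophages, which assumes the label does nothing except bind. That assumption fails in RAW 264.7 cells, where 400 µM for 48 h gives roughly LPS-like CD86, F-actin and migration without cyclodextrin. I have primary cells and half the dose, and I can't assume either the same response or an inert tag.

So I'll first compare labeled and solvent-treated cells for CD11b, CD86 and capture of unmodified B16. Parallel 48 h treatments with 400 µM amantadine and 2 mM ManNAc will probe tag and sugar separately. Griess won't settle it, since freshly labeled RAW cells are activated without a nitric oxide response.

For the number itself, each mouse's labeled cells will meet three targets, 1:1 for 4 h: unmodified B16, B16 given 50 µM DSPE-PEG2000-β-CD for 2 h, and tagged B16 pre-blocked with excess amantadine.

If all three initial readouts stay flat, the confounding is probably small and I'll proceed with the target comparison. If any climbs, I'll report only the blockable capture above labeled macrophages with unmodified B16.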